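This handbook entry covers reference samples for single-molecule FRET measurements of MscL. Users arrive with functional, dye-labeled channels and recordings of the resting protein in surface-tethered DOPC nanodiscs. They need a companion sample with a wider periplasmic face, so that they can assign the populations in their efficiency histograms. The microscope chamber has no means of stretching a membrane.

1. Choose long, saturated DSPC. It favors expanded E. coli MscL in discs, whereas thinner DMPC, the intuitive choice, leaves it closed.
2. Mix channel, MSP1D1 and detergent-solubilized lipid at 1:1:80 by moles for 40 minutes at room temperature. Heating toward DSPC's 55 °C transition might weaken expansion.
3. Add adsorbent beads overnight at 4 °C to form discs, then purify them.
4. Compare whole histograms against DOPC and confirm by deuterium exchange before assigning states, because expansion is heterogeneous and is established for only this channel.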